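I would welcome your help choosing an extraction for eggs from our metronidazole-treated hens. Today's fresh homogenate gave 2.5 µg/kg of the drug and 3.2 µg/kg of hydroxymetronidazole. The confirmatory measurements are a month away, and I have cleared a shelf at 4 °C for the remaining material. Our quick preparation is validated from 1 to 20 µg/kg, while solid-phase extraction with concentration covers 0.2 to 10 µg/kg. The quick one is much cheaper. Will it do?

It should, provided you freeze the homogenate today in single-use tubes at −20 °C. Both residues last a month there, whereas most of each may disappear on your refrigerator shelf. Freezing later saves only the remainder, and deuterated standards added during extraction will not compensate.

If you must refrigerate, choose the preparation for next month's concentrations:

1. Estimate metronidazole as 2.5 × 0.40 = 1.0 µg/kg and hydroxymetronidazole as 3.2 × 0.25 = 0.8 µg/kg.

2. Compare these with the quick method's limit. One sits on it and the other below, so use solid-phase extraction.

3. Prepare matrix-matched standards at 0.2, 0.5, 1, 2 and 5 µg/kg, covering both the predicted and starting levels.

4. Measure replicate stored portions against fresh standards after a week or two, while you can still change plans. Divide by today's values to see what fraction survives.

That check matters because the multipliers have little evidence behind them. Never use them to adjust your final results. Report what you measure, together with how long and how cold the material was kept.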